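Quality criteria in electrical recording are meant to separate real ion currents from artifacts. They usually demand a sizable current that reverses at the expected voltage. Some fragile immune cells from tumours have proton currents so small that leak distorts this voltage, and many sound recordings would probably fail.

Brightness thresholds serve a similar purpose in skin imaging, separating cells from background. Yet mast cells with long-lived fluorescence are unusually dim in living skin, for unknown reasons, and settings borrowed from cultures can miss them. The physics differs, but both screens confuse being weak with being unreal.

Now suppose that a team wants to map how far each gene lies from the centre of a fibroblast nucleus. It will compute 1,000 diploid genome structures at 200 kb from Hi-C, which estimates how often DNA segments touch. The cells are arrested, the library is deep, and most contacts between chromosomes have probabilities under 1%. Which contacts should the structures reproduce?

Once more, a selection must be made among signals of very unequal strength, and a bar set for the strong will exclude the weak as a group. Infrequent contacts between chromosomes stand where the small currents and dim cells stood. Because they are so plentiful, they govern chromosome placement, and discarding them yields misplaced genes and blurred separation of active and inactive chromatin.

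How low to go is a fact about these particular models. A probability of 0.008 is still too restrictive, and the team should descend in stages to about 0.002, retaining contacts that appear in just two of its structures. That recommendation rests on noise-free simulations, so the finished map should be tested against microscopy or other measurements withheld from the fit.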